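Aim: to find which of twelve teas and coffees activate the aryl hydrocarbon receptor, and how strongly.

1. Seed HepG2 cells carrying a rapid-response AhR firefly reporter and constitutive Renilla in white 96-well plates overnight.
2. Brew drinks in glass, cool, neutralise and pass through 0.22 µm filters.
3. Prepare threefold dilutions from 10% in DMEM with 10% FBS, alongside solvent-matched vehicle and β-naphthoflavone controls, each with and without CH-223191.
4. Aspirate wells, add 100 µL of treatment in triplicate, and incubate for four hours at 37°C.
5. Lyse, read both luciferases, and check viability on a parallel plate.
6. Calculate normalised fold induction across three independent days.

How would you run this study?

The firefly signal will reflect AhR activity from any source, along with anything that alters the enzyme or its light. Drink pigments could absorb light, and polyphenols could inhibit or stabilise luciferase. However, removing the medium before lysis limits carryover, while Renilla, viability and CH-223191 should expose most such effects. Filtration may remove some hydrophobic ligands, but that is a tolerable limit when comparing filtered brews.

What would a well show if its drink contained no agonist? It would still have received fresh DMEM four hours earlier. Tryptophan in medium forms potent AhR agonists, including FICZ, during light exposure and storage. Cells clear these overnight through CYP1 enzymes, so replacing the medium can trigger a new pulse of activity. A rapid-response reporter read at four hours is likely to catch that pulse near its peak.

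At first I would expect the vehicle control to cover this, but dividing by an elevated baseline compresses fold induction and can hide weak activators. The background also need not be equal across wells. Tea and coffee constituents can inhibit CYP1A1, prolonging the medium's signal, or antagonise the receptor, suppressing it. A drink could therefore look active by protecting a ligand from the medium. CH-223191 would block that response just as it blocks direct activation, and Renilla would look normal.

Polyphenols can also generate peroxide in DMEM, although serum offers some protection, and the dilution series and Renilla should flag serious stress.

I would run the study with one change and one check. I would replace aspiration with a small addition of concentrated drink or control to the overnight medium, matching volumes and working in subdued light. On the first plate, I would compare undisturbed, vehicle-spiked and medium-replaced wells, with and without CH-223191, to confirm a quiet baseline. I am fairly confident the medium change risks distorting the results, though less sure by how much.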